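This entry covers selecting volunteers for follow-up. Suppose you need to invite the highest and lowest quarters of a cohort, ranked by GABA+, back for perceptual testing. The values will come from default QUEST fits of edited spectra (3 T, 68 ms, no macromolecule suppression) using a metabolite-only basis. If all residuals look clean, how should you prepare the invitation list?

The basis has nothing for macromolecules at 3.0 ppm, and GABA is free to widen. Such fits can engulf the 3.2 ppm feature and look clean while giving poorer estimates.

1. Add a 3.0 ppm Gaussian (14 Hz full width at half maximum, two protons) and rank on its sum with GABA, because both make up GABA+.
2. Plot the components over the mean spectrum, because widening can persist.
3. If the peak covers 3.2 ppm or the baseline intrudes, retry about 20 spectra with capped width or a stiffer baseline, respectively, since invitations depend on rank.
4. If ranks move, refit everyone without those faults, record both rankings and invite from the new one.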